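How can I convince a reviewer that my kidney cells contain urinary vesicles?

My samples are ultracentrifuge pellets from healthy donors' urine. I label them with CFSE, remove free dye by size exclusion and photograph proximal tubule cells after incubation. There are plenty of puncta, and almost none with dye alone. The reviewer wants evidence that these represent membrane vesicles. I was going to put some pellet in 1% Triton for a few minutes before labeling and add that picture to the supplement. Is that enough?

A picture alone is not enough, and it may look just like the one you have. A short detergent step before labeling does not reliably clear the particles that carry CFSE. Some vesicles may withstand it, lysed material may clump, and urine pellets contain protein assemblies such as uromodulin filaments. Anything large with accessible amines could be stained and collected from your column.

I would work in this order.

1. Count the particles going into lysis. Assuming 100 nm vesicles, 1% Triton supplies around 10^11 × (µL of reaction) / (particles) detergent molecules per lipid. Thus 10^12 particles in 20 µL gives only two, which may be too few. Test more volume and more time.

2. Take equal portions of a pellet through the procedure with and without detergent, then inspect what leaves the column. Get particle numbers, fluorescence and electron micrographs for each. This is the evidence your reviewer most needs. Seeing bilayers in the treated sample means lysis fell short. Finding fluorescent particles but no bilayers makes aggregates likely, so purify further, for example on a density gradient.

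3. Keep your dye-only control, and add plain buffer and a mock sample processed without urine. Remember that none of them contains the donor's proteins, so none excludes urinary aggregates.

4. Give the cells the same volume of each eluate. Also titrate the untreated one to verify that your microscope would register a major reduction.

5. Score fluorescent area using a cutoff from the blanks, ignoring large autofluorescent debris. Your residual is 100 × (treated − dye-only) / (untreated − dye-only). Give its confidence interval over separate preparations, since lack of significance does not rule out partial loss.

Near zero, you can argue for a detergent-sensitive source. Near 100, uptake remains possible, but you can only claim cell-associated CFSE-labeled material.

This warning rests largely on one tumor-derived source, and the remedies are unvalidated. Step 2 checks whether it applies to urine.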